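**Testing bioceramic scaffolds for delayed hemolysis**

Porous akermanite (calcium magnesium silicate) scaffolds that leave human red cells intact at one hour can lyse many of them by 24 hours in vitro. A one-hour test therefore misses later lysis and hides differences between coatings. By 24 hours, expect roughly a third of the cells to lyse with bare ceramic and a fifth with a poly(lactic-co-glycolic acid), or PLGA, coating. When that coating is heavily loaded with copper- and strontium-doped silicate nanoparticles, the reading is only about 2%.

Phosphate uptake, rising pH and contact with rough ceramic or its fragments are possible causes, but none has been shown. Do not rank scaffolds by degradation or bioactivity instead, because one that loses more mass or is more bioactive can be less hemolytic.

Measure hemolysis at both 1 and 24 hours, using separate triplicate tubes at 37 °C. About 90 mg of scaffold per tube is workable. Cover it with red cells suspended in sterile isotonic buffer, keeping scaffold mass, liquid volume and cell concentration constant. Give each time its own untreated negative control, water-lysed positive control and cell-free scaffold blanks. If the negative control lyses appreciably, repeat with fresher cells.

Pellet the cells, spin the supernatant again to clear particles, and note its pH. Take A as absorbance at 541 nm minus absorbance at 700 nm, then subtract the matching blank. Using controls from the same time, calculate hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative). By short-test convention, up to 2% is non-hemolytic and above 5% is hemolytic.

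A scaffold that adsorbs hemoglobin could look falsely protective. To check, incubate dilute lysate with and without each scaffold for 24 hours. If the signals match, accept the hemolysis reading. If the scaffold lowers the signal, count intact cells instead. If you cannot run this check, report low readings as "little free hemoglobin detected".

Delayed lysis is known for bare and PLGA-coated akermanite at one scaffold loading, so its size may differ at yours. It is not established for other ceramics, including inert ones, or in whole blood, nor is it established which reading better predicts harm after implantation. A one-hour test is enough when your question concerns only the first hour of contact, and its result should be reported with that time attached. Otherwise, report both times and use the 24-hour result to compare scaffolds and decide which need further testing.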